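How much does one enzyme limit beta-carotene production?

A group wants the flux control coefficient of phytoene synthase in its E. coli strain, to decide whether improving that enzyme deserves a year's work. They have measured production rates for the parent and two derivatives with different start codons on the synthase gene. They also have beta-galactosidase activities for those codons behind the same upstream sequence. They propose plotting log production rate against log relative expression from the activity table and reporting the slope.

Begin with what generates each axis. The coefficient is C = d ln J / d ln E, where J is flux and E is active enzyme abundance. For gene g with start codon c, write

E(g,c) / E(g,standard) = r(c) × k(g,c).

Here r is the reporter's relative strength, and k is the correction for changing genes. The proposed plot assumes that k equals one. However, initiation involves coding sequence as well as upstream sequence, probably through folding and neighboring starts. Thus k varies by codon, sometimes severalfold, even among canonical starts.

Between the parent and a variant with similar expression, Δln J ≈ C × (ln r + ln k). Dividing by ln r gives

apparent C ≈ C × (1 + ln k / ln r).

If, hypothetically, r is 0.5 but the synthase remains at 0.9, the apparent coefficient is only about 15% of the true one. A limiting enzyme would look unimportant, and replication would not help. Because k is unknown, the expression series must be found and measured on the synthase.

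1. Examine its early codons for in-frame starts that could maintain expression.
2. Put N at each of its three start positions, and check base balance by sequencing the library.
3. Choose the colony count. With useful fraction f, all n picks miss with probability (1 − f)^n. Success probability P therefore requires n ≥ ln(1 − P) / ln(1 − f), or 96 colonies for 99% with three useful codons.
4. Measure carotene, intermediates and biomass alongside the parent, retaining a spread of outputs.
5. Sequence and reconstruct those variants, then remeasure production rates.
6. Determine synthase abundance, using wide dilutions of each sample to find the linear range.
7. Fit ln J against measured ln E near the parent's level.

Evidence on the size of k covers few genes. Dividing each measured relative abundance by r reveals it for this one.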